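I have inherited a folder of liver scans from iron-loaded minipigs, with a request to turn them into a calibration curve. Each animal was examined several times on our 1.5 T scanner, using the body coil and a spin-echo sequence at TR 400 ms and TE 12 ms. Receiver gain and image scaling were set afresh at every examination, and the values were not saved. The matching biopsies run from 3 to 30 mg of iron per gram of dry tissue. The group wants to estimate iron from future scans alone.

My first instinct is to divide liver signal by paraspinal muscle signal. Is there any reason not to? Division can do harm when scanner, coil and gain stay constant, particularly at short TR and iron below about 34 mg/g. There is then little scaling to cancel, and the muscle mostly contributes its own scatter, so plain liver signal is the better starting point.

My timing and iron range fit that description, but gain and scaling changed at every examination. The same liver could have given quite different raw numbers on two visits. Muscle in the same image shares the unknown multiplier, so dividing removes it. I will use the ratio as usual.

1. On a central slice, I will place a region of about 10 × 10 mm in homogeneous liver, clear of vessels and artifacts, and a matching region in paraspinal muscle.
2. I will calculate R as mean liver intensity divided by mean muscle intensity.
3. I will fit ln(biopsy iron) = a + b × R by Passing–Bablok regression, leaving R untransformed. The slope should be negative, and predicted iron will be exp(a + b × R) in mg/g dry tissue.
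4. Because the pigs contribute repeated visits, I will assess residual scatter with a mixed model, making animal a random effect and letting residual variance change with R.
5. I will leave out each pig in turn, refit, and plot the percentage differences between its predictions and its biopsies.
6. I will ask for regular phantom scans at recorded settings to track scanner drift.

The report should say that the curve belongs to this scanner, coil and timing, since even ratios can differ between machines. Surface coils, fibrotic livers or patients would need their own validation. I can start drawing the paired regions today.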